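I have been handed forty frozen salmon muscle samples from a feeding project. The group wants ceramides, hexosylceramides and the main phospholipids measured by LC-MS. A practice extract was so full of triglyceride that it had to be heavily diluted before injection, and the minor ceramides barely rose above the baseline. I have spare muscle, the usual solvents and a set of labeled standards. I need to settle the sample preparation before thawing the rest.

The fat has to go, and my first thought is to shake the extract with hexane and 95% methanol. That would keep the phospholipids and hexosylceramides, but ceramides behave more like cholesterol and move into hexane as the methanol gets wetter. Compared with anhydrous methanol, I should expect to lose about a quarter of their signal at 2% water and more than half at 5%. I cannot count on short chains being spared. Anhydrous methanol lets noticeable fat through, while 2% water already removes most triglycerides and cholesteryl esters, so that is where I will start.

1. I will add class-matched standards, including a deuterated ceramide, before extraction. They correct for losses, although they cannot bring back a vanished peak.
2. I will make 2.0 mL of water up to 100 mL with anhydrous methanol, measuring carefully because this matters most.
3. Dried extract from about 3 mg of muscle gets 1 mL of that mixture and 2 mL of hexane.
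4. I will vortex three times for 30 seconds, centrifuge for five minutes and set aside the upper hexane.
5. I will dry the lower layer under nitrogen at 30°C and reconstitute it with less dilution than the crude extract needed.

My expectations rest on limited evidence from another tissue, so salmon needs checking first. I will partition pooled extract in triplicate at 0%, 2% and 5% water and analyze both layers. For each class, the methanol share is f = M/(M + H), where M and H are the methanol and hexane amounts corrected for dilution and response. After confirming that the standards track the native lipids, I will take the least water that clears enough fat.

If ceramides remain weak, I can back-extract the hexane with fresh methanol phase and recheck triglyceride carryover. Another hexane wash would probably cost me more ceramide.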